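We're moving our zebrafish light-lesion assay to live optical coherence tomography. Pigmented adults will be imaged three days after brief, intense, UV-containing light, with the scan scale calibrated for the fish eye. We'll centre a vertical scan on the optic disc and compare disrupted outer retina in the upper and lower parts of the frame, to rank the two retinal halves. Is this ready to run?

Magnification would ordinarily be my first question, but your calibration answers it. That leaves the assumption that the centre of the picture is the centre of the object. Aim any instrument at an eccentric target, and some of one half will appear on the other side of the frame.

The zebrafish disc is such a target, lying in ventral retina. In sections, the rod lesion is mostly ventral of the midpoint but dorsal of the disc. I suspect your scans will likewise show it as dorsal, although their signal may not track rod loss exactly.

Before running the series, tie your boundary to the midpoint of the retinal arc. If stitched scans reach both margins, trace along the retina and halve the distance. Otherwise, section the imaged eyes, measure from disc to midpoint, and transfer that offset to the scans. Check against subtype-stained sections, measuring rod and cone extents separately from the midpoint as percentages of the half-arc, before you rank the halves.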